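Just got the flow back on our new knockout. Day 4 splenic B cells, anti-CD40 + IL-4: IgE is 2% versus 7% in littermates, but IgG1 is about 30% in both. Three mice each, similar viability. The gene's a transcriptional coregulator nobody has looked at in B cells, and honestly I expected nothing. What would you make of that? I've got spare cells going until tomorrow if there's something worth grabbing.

That looks like a promising, IgE-selective defect. Normal IgG1 and viability argue against a general problem with AID or activation, though three mice each calls for a repeat.

My first bet is reduced epsilon germline transcription, which is more sensitive than gamma1 to changes in IL-4/STAT6 output. Glucocorticoids in FBS also support it, so your coregulator could be working with their receptor. Next is slightly slower division, since IgE needs more divisions than IgG1. After that come impaired sequential switching from IgG1 or loss of IgE cells. If you used a plain surface stain, lower CD23 could also mean less captured IgE.

Today, freeze cells in RNA lysis buffer for epsilon and gamma1 germline transcripts, mature IgE transcripts, Aicda, Nfil3 and Bcl6. Save supernatants for IgE and IgG1 ELISAs, plus a pellet for switch junctions. Tomorrow, count and restain, blocking surface IgE with unlabeled antibody before staining intracellularly, and include IgG1, CD23 and CD138.

Low epsilon germline RNA with normal gamma1 would point to transcriptional control. Normal germline but low mature transcripts would suggest a problem with recombination or IgE cell survival. If the gap vanishes with intracellular staining, suspect capture.

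For the repeat, add CellTrace Violet to compare switching per division, titrate IL-4, and collect RNA at 24 to 48 hours, when germline transcription is easier to interpret. You could also give both genotypes 100 ng/mL dexamethasone or vehicle for six hours on days two and three. If IgE rises only in littermates, follow up on glucocorticoid receptor signaling. If those show nothing, RNA-seq is a sensible next step for a coregulator.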